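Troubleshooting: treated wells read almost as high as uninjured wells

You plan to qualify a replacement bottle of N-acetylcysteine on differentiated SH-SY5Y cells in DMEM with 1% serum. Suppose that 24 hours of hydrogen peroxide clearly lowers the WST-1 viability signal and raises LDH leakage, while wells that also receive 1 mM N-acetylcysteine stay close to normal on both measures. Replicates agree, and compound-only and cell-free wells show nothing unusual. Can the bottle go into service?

These readings arise because peroxide injures the cells and N-acetylcysteine prevents much of that injury.

The medium becomes a concern when you reject a compound. In differentiated SH-SY5Y cells, carnosic acid looks inactive in low-serum DMEM, yet protects against the same peroxide dose in Neurobasal/B27. Negatives therefore need comparing in both media at equal injury.

You are confirming N-acetylcysteine, which protects these cells in either medium, so DMEM is sufficient. Nothing needs repair. Record the lot number and release the bottle for use.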